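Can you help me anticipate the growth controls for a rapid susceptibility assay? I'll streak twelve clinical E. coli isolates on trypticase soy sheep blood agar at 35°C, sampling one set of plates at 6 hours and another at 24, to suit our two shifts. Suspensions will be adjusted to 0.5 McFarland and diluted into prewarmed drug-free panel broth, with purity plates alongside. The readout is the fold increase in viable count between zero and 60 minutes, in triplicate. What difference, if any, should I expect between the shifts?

Your readout covers only the first hour, so it depends heavily on what the cells were doing before they reached the broth. The blood agar sets that state as well as supplying the inoculum. At 6 hours, the thin growth is largely exponential, with ribosome-rich cells already dividing. At 24 hours, much of each colony is nutrient-limited or stationary, and those cells must rebuild before dividing. A lag of roughly 30 to 60 minutes hardly affects an overnight MIC, but it takes up most of your window.

The McFarland adjustment matches light scattering without resetting that state. Young cells are larger, so equal turbidity may give you somewhat fewer colony-forming units, perhaps by up to twofold. Dividing by each suspension's measured zero-time count removes that offset, and it would be unlikely to shift conventional MICs much anyway.

The suspension fluid also removes nutrients and cools the cells, so a long bench wait could give the young culture a lag of its own. A few minutes should matter little, and prewarmed broth helps preserve its head start. The purity plates will reveal contamination but tell you nothing about lag. Keep the suspension hold short and equal, and plate count samples promptly.

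I would expect the 6-hour shift to show clearly more growth. As rough estimates, you should see a three- to sixfold increase from young plates, against one- to twofold from 24-hour plates, with variation among isolates. Some healthy 24-hour controls could therefore fail a shared growth threshold, and drugs that need active growth could look less effective at 60 minutes. Use the same culture age on both shifts by staggering the streaking, or give both a common broth preculture of about 90 to 120 minutes before adjusting turbidity, confirming with a short time course that the lag has gone.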